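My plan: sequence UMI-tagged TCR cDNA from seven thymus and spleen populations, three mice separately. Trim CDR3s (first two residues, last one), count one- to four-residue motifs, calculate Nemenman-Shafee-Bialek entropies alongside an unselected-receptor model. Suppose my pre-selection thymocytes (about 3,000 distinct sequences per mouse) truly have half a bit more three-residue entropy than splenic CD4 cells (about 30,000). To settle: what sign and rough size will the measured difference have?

Let's start with what we actually count. There are 8,000 possible three-residue motifs, and a trimmed CDR3 of roughly eleven residues supplies nine. That gives us about 27,000 observations per pre-selection sample and 270,000 per splenic sample.

Could the smaller sample miss enough motifs to erase half a bit? With raw frequencies, the downward bias is roughly the number of occupied motifs divided by 2N ln 2, where N counts observations. Even using all 8,000, we get about 0.2 bit for thymocytes and 0.02 for spleen. Rare motifs make this approximate, but we would probably keep the sign without any correction. NSB is designed to handle unseen motifs, and with so many repeated observations it should remove much of that bias. Four-residue motifs, with 160,000 possibilities, would depend more on its prior.

We might also worry that overlapping motifs aren't independent. That makes NSB's error bars somewhat optimistic, but across thousands of distinct sequences it should barely move the estimate.

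So we expect pre-selection minus splenic CD4 entropy to be positive and close to half a bit, roughly 0.4 to 0.5, with any residual sampling bias tending to narrow the gap slightly.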